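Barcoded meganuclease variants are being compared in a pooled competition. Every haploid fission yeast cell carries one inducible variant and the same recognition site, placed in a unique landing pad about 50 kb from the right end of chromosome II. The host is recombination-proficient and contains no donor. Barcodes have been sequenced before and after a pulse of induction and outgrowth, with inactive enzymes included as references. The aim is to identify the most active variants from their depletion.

Rebuild the pool with an internal target, flanked by essential genes and free of nearby flanking direct repeats, before treating depletion as activity. The reason follows from what a barcode counts.

Suppose a variant cuts a fraction c of its cells, and a fraction h of those heal and resume growth. Ignoring brief delays, its after-to-before read ratio, relative to inactive references, is

W = 1 − c(1 − h).

Two variants thus differ in W by their difference in cutting multiplied by 1 − h. Near a dispensable end, h can be almost one. The tip is discarded, degradation travels as much as 20 kb or so to a repeat, and recombination supplies a new end. The site is gone but the barcode keeps multiplying, so deeper sequencing cannot recover a useful ranking. At a lethal internal site, h is near zero and c is approximately 1 − W.

Healing has been characterized at very few sites, so pilot active and inactive enzymes at yours, comparing growth with early cutting on a Southern blot. If the pad must stay, score loss of a distal marker and validate that against direct cutting.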